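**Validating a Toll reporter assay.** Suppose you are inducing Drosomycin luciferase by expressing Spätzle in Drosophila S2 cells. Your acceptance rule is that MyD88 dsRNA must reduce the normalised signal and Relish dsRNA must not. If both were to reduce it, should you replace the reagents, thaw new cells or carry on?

Make Imd dsRNA your negative control before replacing anything. In one S2 stock at least, this response falls after Relish knockdown although it is untouched by Imd knockdown. Your rule would fail a working assay in those cells.

The effect is not seen in every laboratory, so test for it. Transfect triplicate wells with GFP, MyD88, Imd or Relish dsRNA, each with and without Spätzle. Also confirm that the Imd and Relish dsRNAs suppress an Attacin A reporter in Spätzle-free wells given heat-killed E. coli for 4 h. Then judge the normalised Drosomycin signals against GFP.

- If MyD88 dsRNA fails to block induction, or Imd dsRNA lowers it, investigate the assay before interpreting Relish.
- If those two controls behave and Relish dsRNA lowers the Spätzle-induced signal, retire Relish as a negative control.
- If they behave and Relish dsRNA changes nothing, it can serve too.

Accept the assay and carry on when MyD88 knockdown blocks induction and a working Imd knockdown spares it.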